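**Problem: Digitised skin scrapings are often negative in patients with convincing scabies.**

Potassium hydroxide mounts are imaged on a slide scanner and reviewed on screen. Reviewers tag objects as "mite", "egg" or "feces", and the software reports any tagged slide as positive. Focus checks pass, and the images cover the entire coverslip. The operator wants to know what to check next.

Add two separate tags that also trigger a positive report. Define "mite fragment" as detached mouthparts, legs or body pieces, and "eggshell fragment" as V-shaped split shells, boat-shaped halves, slivers or scraps. Scraping and hatching can leave only these remains, so even perfect imaging may lose up to roughly a third of positives under the old menu. Train reviewers on example images, and have slivers and scraps read twice because they mimic artefacts. The size of the loss is poorly established, so retag your stored scans and compare positivity before and after.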